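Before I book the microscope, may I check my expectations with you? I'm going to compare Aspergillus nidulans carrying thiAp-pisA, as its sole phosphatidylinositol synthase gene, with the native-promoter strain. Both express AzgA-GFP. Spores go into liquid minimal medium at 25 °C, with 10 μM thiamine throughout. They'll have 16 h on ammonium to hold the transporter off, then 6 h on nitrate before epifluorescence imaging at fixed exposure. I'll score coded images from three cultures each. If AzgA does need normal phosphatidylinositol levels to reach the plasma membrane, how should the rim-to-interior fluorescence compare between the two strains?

My first thought is whether phosphatidylinositol will have fallen before AzgA appears. Spores carry some synthase and lipid, and repression may leak. To hide the effect, though, those sources would have to sustain near-normal levels through 16 hours of germination and six more of membrane growth. With thiamine present from the start, I think substantial depletion is likelier. Ammonium also keeps older AzgA-GFP from occupying the rim beforehand.

Then I ask what else differs between the strains. Thiamine and the nitrogen shift are shared, but depleted germlings may be stunted, swollen or dimmer. A ratio cancels overall brightness, but not autofluorescence or the effect of cell width on out-of-focus light. Those could shift it modestly, but are unlikely to mimic a bright outline giving way to internal membranes. I would subtract background and compare living germlings of similar width at mid-plane.

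So I expect a lower rim-to-interior ratio in the repressed thiAp-pisA strain. The native-promoter strain should show a clear rim, while the depleted strain should show a weaker one with more internal fluorescence, probably in ER-like membranes or puncta. Residual synthase may leave some rim signal without changing that direction. I'd book the microscope.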